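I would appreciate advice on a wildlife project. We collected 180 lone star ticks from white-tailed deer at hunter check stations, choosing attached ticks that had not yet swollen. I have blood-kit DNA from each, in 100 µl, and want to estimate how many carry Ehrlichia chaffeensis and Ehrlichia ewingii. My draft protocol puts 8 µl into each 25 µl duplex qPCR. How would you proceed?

Each well receives DNA plus whatever else survives purification, and attached ticks, even flat ones, can contribute inhibitors. Some extracts then lose one or both targets entirely while others amplify normally, so 8 µl could understate prevalence. Use 2 µl in duplicate. Evidence is mixed and comes from Ixodes, so check yours by spiking both targets into reactions with 2, 5 and 10 µl of 40–50 negative extracts, beside a spike-only control. Count outright failures per target, since normal Cq values elsewhere prove little. Accept only a failure-free volume, going lower if necessary.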